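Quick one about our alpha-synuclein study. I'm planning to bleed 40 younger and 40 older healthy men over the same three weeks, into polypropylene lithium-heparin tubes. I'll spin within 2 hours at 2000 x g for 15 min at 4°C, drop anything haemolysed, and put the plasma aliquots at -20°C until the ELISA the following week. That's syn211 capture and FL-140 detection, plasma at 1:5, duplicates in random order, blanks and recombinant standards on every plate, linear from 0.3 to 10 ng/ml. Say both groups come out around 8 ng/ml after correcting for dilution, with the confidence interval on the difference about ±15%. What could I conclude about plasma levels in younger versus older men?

The handling stands out, since alpha-synuclein can stick to surfaces, be cleaved or aggregate, and yours will stand for up to two hours and go through a freeze and thaw. Could that flatten a real age difference? The losses would need to be both substantial and uneven between the groups. At ng/ml levels it is far too dilute to aggregate readily, abundant plasma proteins coat the polypropylene, and those storage times are mild. Both groups also get the same treatment, so a modest proportional loss would leave their ratio intact. Your wells would contain about 1.6 ng/ml, roughly five times the bottom of the linear range, so the agreement isn't a floor effect either.

You could conclude that mean plasma alpha-synuclein, as this ELISA measures it, is similar in healthy younger and older men. With the interval centred near zero, your data would argue against a difference greater than about 15%, or roughly 1.2 ng/ml, in either direction, while leaving room for a smaller one.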